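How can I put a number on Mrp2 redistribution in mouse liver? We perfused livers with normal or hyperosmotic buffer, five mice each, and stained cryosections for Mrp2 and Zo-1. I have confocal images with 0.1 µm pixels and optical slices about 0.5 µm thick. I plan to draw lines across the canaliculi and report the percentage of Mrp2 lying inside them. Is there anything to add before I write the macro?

That percentage will probably understate retrieval and could miss it. A thin slice may cross microvilli or open lumen, so the middle can be dark even when Mrp2 has stayed put. Leave the middle out and measure at the tight junctions, where two equally bright peaks place membrane in focus.

Take perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched canaliculi. Judging only Zo-1, require flat tails, peaks 0.8–2.5 µm apart with heights within 15%, and a valley under 20% of the lower peak. Keep each image's best 20–30, weighting symmetry and valley depth equally.

Now sum Mrp2 over both sides. M covers 0.5 µm centered on each Zo-1 peak, N the next 0.5 µm outward, and F 1 µm of deeper cytoplasm. **Report M/(N + F)**, which drops with retrieval, using mice as replicates.

The approach comes from rat liver, and the lumen explanation is likely but untested. Adjust the spacing to your canaliculi, then confirm that controls agree and a known retrieval stimulus lowers the ratio.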